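## Coupling maps depend on the labeled peptide

In double-mutant cycles with N-terminally dansylated CRIPT peptides, PSD-95 PDZ3 alone and within PDZ3-SH3-GK gives couplings of largely opposite sign with a six-residue peptide. With a natively extended fifteen-residue peptide, couplings generally weaken, some strong ones disappear, and the maps look more alike. Using only a minimal labeled peptide therefore risks mistaking a ligand-specific difference for general rewiring by neighboring domains.

The added residues may cause the change, but extension also moves the dye away from the protein, and which matters isn't established. In the multidomain construct, the longer peptide may also blend two conformations that the shorter one resolves.

## Run the cycles at two lengths

A second length exposes ligand dependence that mutating a second position in the short peptide misses, though it doesn't show which map is physiological.

1. Measure identical cycles in both constructs with a short and a natively extended peptide, even if their affinities match. For CRIPT, use the last six and fifteen residues. Expect twice the measurements.
2. Choose a substitution measurable at both lengths. In CRIPT, glutamine to norvaline at P-3 works, whereas threonine to aminobutyrate at P-2 makes the longer peptide's kinetics too fast for stopped flow.
3. If binding is biphasic, take both rate constants from the same conformation. Pairing the fast phases is workable in PDZ3-SH3-GK; confirm the pairing elsewhere.
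4. For each peptide, subtract isolated-domain couplings from multidomain couplings. Propagate errors and replicate several complete cycles. With errors near 0.1 kcal/mol per coupling, treat differences below about 0.3 kcal/mol as unconvincing.

## Separating length from dye

If you need the cause, pick the cycle and construct that change most with length. Using one equilibrium method, such as competition, replicate that cycle with labeled and unlabeled (N-acetylated) peptides of both lengths. If the labeled peptides' couplings no longer differ, the check is inconclusive, possibly because equilibrium measurements average conformations. Otherwise, a similar gap without dye implicates the added residues, so report length dependence. A gap that shrinks beyond error implicates the dye, so remap without it.

## What to attribute to neighboring domains

The length effect is known for one domain, ligand, dye and peptide substitution. Some differences survive extension: coupling still falls with distance in isolated PDZ3 but shows no apparent trend in the multidomain construct.

One peptide is enough if only that exact complex matters, or if the peptide is the complete natural ligand, unlabeled or carrying a label shown not to alter couplings. Otherwise, run both lengths. Attribute persistent differences to neighboring domains for the ligands tested, and don't generalize those seen with only one peptide.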